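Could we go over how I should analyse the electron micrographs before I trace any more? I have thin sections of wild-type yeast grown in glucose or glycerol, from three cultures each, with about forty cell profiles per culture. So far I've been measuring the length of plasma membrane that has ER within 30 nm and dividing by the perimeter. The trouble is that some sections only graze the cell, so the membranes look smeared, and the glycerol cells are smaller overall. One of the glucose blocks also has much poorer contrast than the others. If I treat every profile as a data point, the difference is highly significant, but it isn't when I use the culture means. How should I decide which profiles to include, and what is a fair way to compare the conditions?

Compare the culture means (n = 3 per condition), because profiles from one culture aren't independent. Report the difference with its 95% confidence interval and Welch's t-test, plotting profiles behind the means. Your result is inconclusive, and more cultures will help more than more tracing.

Fix the rules now and apply them blind, including to profiles already traced:

- Sample systematically, keeping profiles with a crisp plasma membrane around, say, 80% of the perimeter. Avoid size cutoffs, which would penalise glycerol cells.
- Divide contact length by scorable perimeter, summing each within a culture. Report perimeter too, since smaller cells can have higher coverage without more contact.
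- Restain or recut the poor block, since faint ER gets missed. If it stays unscorable, replace that culture, and show results with and without it.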